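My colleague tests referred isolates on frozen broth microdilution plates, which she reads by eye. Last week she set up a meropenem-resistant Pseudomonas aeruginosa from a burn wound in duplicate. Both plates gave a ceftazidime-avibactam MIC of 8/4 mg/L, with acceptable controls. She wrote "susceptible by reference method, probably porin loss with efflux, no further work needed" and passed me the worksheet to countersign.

I would not sign yet, because nothing here excludes a metallo-β-lactamase (MBL). Avibactam does not inhibit these enzymes, but they depend on zinc, and ordinary broth apparently supplies too little for some producers to appear resistant. Manual plates are affected just as analysers are, and neither duplicates nor routine controls expose the problem. In this species, expect a few percent to a tenth of gene carriers to read susceptible.

She should change the comment to "MBL not excluded" and test for VIM, IMP and NDM by PCR or lateral flow before the drug is given. A positive result warrants a call to the burns team to say that the MIC is unreliable.

If she finds a gene, she should check that it works before blaming zinc, since it could be truncated. The EDTA-modified carbapenem inactivation test does this. When carbapenemase activity is present, a zone gain of at least 5 mm with EDTA indicates an MBL, although an accompanying serine carbapenemase can hide the gain. The zinc explanation itself rests on few isolates.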